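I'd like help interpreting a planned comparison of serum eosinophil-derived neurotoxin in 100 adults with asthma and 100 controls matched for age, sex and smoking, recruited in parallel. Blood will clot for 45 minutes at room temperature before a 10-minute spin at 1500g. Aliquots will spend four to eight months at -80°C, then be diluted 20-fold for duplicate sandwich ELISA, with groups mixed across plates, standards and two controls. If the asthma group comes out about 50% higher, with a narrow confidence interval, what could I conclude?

Frozen storage could in principle lower the readings if EDN lost the epitopes recognised by the ELISA. To create a 50% difference, however, control samples would have to lose about a third of their signal while asthma samples lost none. EDN is a small, robust, disulfide-stabilised ribonuclease, and substantial loss over four to eight months at -80°C is unlikely. Aliquoting avoids repeated thawing, and parallel recruitment gives both groups similar storage times. Any shared proportional loss would leave their ratio unchanged, so this concern can be dismissed.

Clotting deserves more thought, because eosinophils release EDN in the tube. Serum therefore contains both the EDN that was circulating and some released after collection, in amounts that depend on time and temperature. This contribution can be substantial, but it would create a handling artefact only if the groups were processed differently. With a fixed 45-minute clot and the same spin, greater release in the asthma samples would reflect a real difference in eosinophil numbers or readiness to degranulate. That affects what the marker means without undermining the comparison. Mixing groups across plates similarly prevents plate variation from appearing as a disease effect.

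The reasonable conclusion is that serum EDN, measured under these standardised conditions, is about 50% higher in adults with asthma than in comparable controls, consistent with greater eosinophil abundance or activity. The result would not by itself show greater activation per cell, for which blood eosinophil counts would help, or establish that EDN causes asthma. Nor would a precise group difference establish diagnostic usefulness, since individual values may overlap considerably.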